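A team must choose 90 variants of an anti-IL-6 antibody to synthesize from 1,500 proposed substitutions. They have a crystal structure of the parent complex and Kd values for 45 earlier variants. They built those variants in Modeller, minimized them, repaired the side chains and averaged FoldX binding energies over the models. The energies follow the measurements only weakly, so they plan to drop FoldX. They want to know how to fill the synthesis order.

**1. Does the weak agreement justify dropping FoldX?**

No. The team tested Modeller and FoldX together. Changing the builder can as much as double a score's correlation, even with a crystal template. Minimization makes only local adjustments, repair leaves the backbone untouched, and averaging preserves any error common to all models.

**2. What should they do before ranking the proposals?**

They should build about 20 models of the parent and each measured variant in both Rosetta and Modeller, with identical template and minimization. Next they should apply several fast scores, each with its own preparation, and correlate each variant's average with ΔG = RT ln Kd. Bootstrapping over variants shows whether one builder and score pair really leads. Evidence for the gain is narrow, so they should confirm that pair on variants withheld from the selection.

**3. How should they then choose the 90?**

They should run all 1,500 through the confirmed builder and score, then spread the order across well-ranked positions and residue types. Even a good pair misjudges many individual substitutions.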